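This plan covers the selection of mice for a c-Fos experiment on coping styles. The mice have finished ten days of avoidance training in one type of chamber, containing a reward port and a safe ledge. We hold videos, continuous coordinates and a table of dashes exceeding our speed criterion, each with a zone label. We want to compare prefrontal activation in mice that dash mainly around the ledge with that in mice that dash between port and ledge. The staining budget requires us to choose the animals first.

The dashes must be relabeled before any mouse is assigned. A speed criterion can capture just the quickest piece of a journey, so a mouse that leaves the port slowly and sprints onto the ledge appears to have dashed only there. Groups built from the existing table could differ merely in where they accelerate, and we would attribute their c-Fos signal to the wrong behavior.

First, join fragments of one movement separated by under 0.8 s. Keep these bouts for dash counts, durations and speeds.

Second, add 1 s of coordinates before and after every bout. Score the original and lengthened paths as ledge, port, both or neither, and note the order of visits. Plot the lead-in, dash and follow-through in different colors, marking paths that overlap shocks or adjacent dashes.

Third, verify the margin, which is not an established constant for mice. See when speed around the dashes returns to baseline, watch sample videos, and repeat the scoring with the margin halved and doubled. Score dash-free periods of equal length, matched for mouse, cue period and starting zone, to learn how often extra time alone brings in both zones.

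Fourth, fit log[P(category)/P(neither)] = day + mouse-specific intercept and day slope to each set of labels. Obtain each mouse's predicted probabilities for the final day.

Fifth, select animals using the ledge-only and both-zone probabilities from the lengthened paths, favoring mice whose assignment holds across margins. Inspect the paths of ledge-only candidates, because that label can include excursions over neutral floor. Report the assignments under both labelings, as there is no general correction factor for missed trips.

If the supposed ledge dashers turn out to commute as often as the others, these data do not support the proposed contrast, and we will revise it before staining.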